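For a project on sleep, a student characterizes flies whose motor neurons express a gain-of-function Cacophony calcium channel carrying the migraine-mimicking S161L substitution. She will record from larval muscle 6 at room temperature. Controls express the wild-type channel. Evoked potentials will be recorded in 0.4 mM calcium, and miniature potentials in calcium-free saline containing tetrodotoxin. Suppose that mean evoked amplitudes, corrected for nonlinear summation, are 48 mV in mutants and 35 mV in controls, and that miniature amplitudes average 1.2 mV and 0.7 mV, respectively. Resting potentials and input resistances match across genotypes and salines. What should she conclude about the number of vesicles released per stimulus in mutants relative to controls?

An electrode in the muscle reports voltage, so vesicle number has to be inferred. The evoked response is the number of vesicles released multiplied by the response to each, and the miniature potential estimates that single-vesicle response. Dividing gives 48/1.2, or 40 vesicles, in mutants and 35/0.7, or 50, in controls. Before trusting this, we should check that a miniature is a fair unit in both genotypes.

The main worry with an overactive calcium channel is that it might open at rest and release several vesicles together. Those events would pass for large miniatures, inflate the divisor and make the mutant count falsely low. When two vesicles fuse almost together, their currents add and the electrode records one smooth bump. Tetrodotoxin and calcium-free saline remove spikes and influx as triggers, but can fusion still be synchronized without them? Calcium released inside the terminal could do it, and her averages would not reveal that.

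Principle only shows that this is possible. Knowing that it matters takes experiments, which suggest that mutant miniatures tend to stay oversized despite both treatments. The usual interpretation, resting on fairly thin evidence, is several normal vesicles per event. We therefore need another unit. If calcium is so low that 80% of stimuli fail, Poisson statistics make about 90% of successes single vesicles.

She should conclude, for now, that mutants probably release more vesicles, around 69 against 50 if their true quantum is 0.7 mV. Using 1.2 mV risks a serious undercount. She should find that mostly failing calcium level separately for each genotype, without tetrodotoxin, and recalculate both counts using the first evoked amplitude peak above the failures.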